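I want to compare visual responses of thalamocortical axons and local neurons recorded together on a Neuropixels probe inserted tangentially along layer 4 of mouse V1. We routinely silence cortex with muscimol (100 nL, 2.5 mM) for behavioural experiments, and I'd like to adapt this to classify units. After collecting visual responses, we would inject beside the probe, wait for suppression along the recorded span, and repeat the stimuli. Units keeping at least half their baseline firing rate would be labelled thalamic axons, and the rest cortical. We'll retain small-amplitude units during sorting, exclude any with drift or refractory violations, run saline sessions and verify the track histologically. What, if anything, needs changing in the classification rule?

The rule requires that local neurons fall below half their baseline rate and that thalamic axons stay above it.

The first condition is reasonably supported. Muscimol strongly inhibits cortical somata, and suppression will be confirmed along the recorded span. Saline sessions address injection damage and elapsed time, while the sorting criteria retain small axonal spikes and limit drift and contamination.

The second condition assumes that an axon is unaffected because its soma lies elsewhere. Its spikes should still propagate through silenced cortex, but their rate is set in the thalamus, which receives extensive feedback from layer 6 of V1. A 100 nL injection that spreads far enough to suppress a tangential track should also reach layer 6, only a few hundred micrometres below. This removes both direct excitation of relay cells and inhibition routed through the reticular nucleus, in the same retinotopic region that supplies the recorded axons. Their rates may consequently rise or fall, depending on the cell and stimulus. Saline cannot reproduce this effect, and track histology cannot detect it.

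Nothing stated ensures that those decreases stay within 50%. An axon falling from 10 to 4 spikes per second would be labelled cortical despite continuing to respond. Such errors would contaminate the cortical group and select thalamic axons for weak dependence on feedback, biasing the very comparison being made.

Retinal drive should nevertheless persist, whereas well-suppressed cortical neurons should be almost silent. Persistence of a response is therefore more informative than the fraction of firing retained.

The 50% cutoff should be replaced. Label units as putative thalamic axons when they retain reliable stimulus-locked firing, even at a much lower rate, and have an axonal waveform, such as a brief spike propagating across channels. Label nearly silenced units with somatic waveforms as cortical, leave conflicting cases unclassified, and compare visual responses using the pre-muscimol data.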